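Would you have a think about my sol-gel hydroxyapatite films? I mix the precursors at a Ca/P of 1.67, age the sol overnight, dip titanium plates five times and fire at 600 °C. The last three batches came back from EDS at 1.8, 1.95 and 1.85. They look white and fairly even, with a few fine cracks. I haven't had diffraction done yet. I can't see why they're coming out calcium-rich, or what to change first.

My best bet is that unreacted phosphorus precursor is evaporating during drying and firing, especially if you use triethyl phosphite or phosphate. Change the ageing first. For phosphite, prehydrolyse it with a few moles of water per mole for 24 hours in a sealed vessel, add the calcium, then age another 24 to 48 hours. Triethyl phosphate hydrolyses so slowly that I'd replace it.

EDS bias on a thin film is the next possibility, followed by a weighing error from degraded or wet reagents. Run an apatite reference, use about 10 kV, and average several areas away from cracks.

To separate these, dissolve one fired film in dilute nitric acid for ICP, alongside a sample of sol digested in a closed vessel. A high ratio in the film alone means phosphorus loss, both high means the mix is off, and both near 1.67 points to EDS. Get grazing-incidence diffraction too, since calcium oxide or calcite would support a real excess.

If longer ageing fails, try phosphorus pentoxide in ethanol, or add about 10% extra phosphorus once the loss is confirmed. Keep 600 °C for now. Drying each dip thoroughly and ramping at about 2 °C per minute should reduce the cracks.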